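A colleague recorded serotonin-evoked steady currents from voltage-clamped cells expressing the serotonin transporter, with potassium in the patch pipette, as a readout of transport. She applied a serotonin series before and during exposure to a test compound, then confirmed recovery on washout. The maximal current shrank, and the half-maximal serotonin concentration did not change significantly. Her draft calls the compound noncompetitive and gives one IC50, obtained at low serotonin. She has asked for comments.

That IC50 could be severalfold too high for saturating serotonin, and the label is premature. Small residual currents locate the half-maximal concentration poorly, masking any decrease. Meanwhile, cycling transporters dwell facing inward, which strengthens inhibitors favoring that conformation.

She should record interleaved inhibitor series well below, near and well above half-saturation, with equal pre-exposure, and divide the low-serotonin IC50 by the high-serotonin one. A confidence interval entirely above 1 reveals an uncompetitive contribution, whereas a tight one around 1 supports her label. Evidence on the shift's size is sparse, so she must measure it herself.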